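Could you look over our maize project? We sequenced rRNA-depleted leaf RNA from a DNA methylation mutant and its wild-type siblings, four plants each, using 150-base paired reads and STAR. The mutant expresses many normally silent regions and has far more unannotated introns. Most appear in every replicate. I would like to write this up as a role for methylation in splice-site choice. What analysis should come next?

First establish whether those introns survive a repeat screen. Your mutant probably transcribes more transposons, and STAR can place the two ends of an imperfectly matching, unspliced read in adjacent copies. That creates apparent splicing in every replicate, often with respectable motifs and overhangs, so stricter support thresholds will not rescue the comparison.

1. Put all eight alignment files and your annotation through EASTR. It tests whether the 100-base windows around donor and acceptor resemble each other, then checks whether the matching segments are multicopy or the supposed spliced sequence exists unbroken in the genome.
2. Drop alignments supporting flagged junctions. Keep other transposon junctions, because some are real.
3. Report the flagged fraction by genotype, and recount distinct introns at matched depth.
4. Assemble before and after filtering. Known transcripts should barely change, but examine any losses in tandem gene families.

Build your argument only on the excess that remains. The screen is supported mainly by agreement with annotation, so confirm key survivors by RT-PCR and sequencing before attributing them to methylation.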